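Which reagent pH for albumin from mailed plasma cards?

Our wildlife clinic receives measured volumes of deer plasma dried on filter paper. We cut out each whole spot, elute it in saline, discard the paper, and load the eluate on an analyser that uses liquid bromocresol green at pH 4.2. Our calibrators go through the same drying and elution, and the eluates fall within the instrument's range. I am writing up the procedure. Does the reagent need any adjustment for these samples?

Run the reagent unchanged at pH 4.2. A buffer about one unit higher can help when the dye and buffer themselves are dried on filter paper and the colour develops in the wetted spot, because solution conditions may give a much shallower protein response there. Your cards only transport plasma, and they are discarded before the albumin meets the dye. The reaction is therefore an ordinary solution assay. Continue treating calibrators like samples, include an eluate from a blank card, and check recovery with a control plasma of known concentration.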